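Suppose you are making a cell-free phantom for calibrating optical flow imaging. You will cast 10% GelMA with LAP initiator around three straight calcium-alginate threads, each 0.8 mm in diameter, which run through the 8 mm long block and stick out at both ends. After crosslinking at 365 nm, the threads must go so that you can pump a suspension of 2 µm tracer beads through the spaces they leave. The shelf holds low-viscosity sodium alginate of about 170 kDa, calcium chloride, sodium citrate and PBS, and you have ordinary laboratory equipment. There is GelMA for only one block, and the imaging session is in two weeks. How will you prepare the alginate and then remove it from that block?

Look first at the geometry. Each thread is 0.8 mm wide and 8 mm long, so it occupies about four microlitres, and both ends are exposed. Citrate will take up the calcium and turn the thread back into an alginate solution.

The obvious worry is that 170 kDa chains will hardly diffuse through 10% GelMA, although results on such trapping differ between laboratories. That would matter for a sealed inclusion, where the polymer has to leave through the surrounding network. Here it can leave through an open tube, and a short column of dilute alginate should move under gentle syringe pressure. There is therefore no reason to shorten the chains, which would only weaken the threads.

An embedded thread also differs from one dissolving in a dish because citrate reaches it more slowly. Small ions need hours to travel several millimetres through gel, so the protruding ends will disappear well before the middle. An overnight soak should cover that, and your two weeks leave ample room.

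Could the curing step trap the threads? Unmodified alginate has no methacrylate groups, so it should not join the network appreciably. GelMA might seep into the thread surface, but prompt curing should keep that layer thin. Citrate will not break the covalent crosslinks, and there are no cells to harm. The beads are four hundred times narrower than the channels, so clogging is unlikely.

One avoidable nuisance remains. Free calcium meeting PBS can form phosphate particles that scatter light and resemble tracers, so the threads need rinsing in water, and PBS should come after the chelation.

I would dissolve the alginate as supplied at 2% in water, extrude it into 100 mM calcium chloride, and rinse the threads in water. Hold them straight, cast and cure promptly, leaving the ends uncovered. Soak the block overnight in plenty of 50 to 100 mM sodium citrate, then flush each channel gently with citrate followed by PBS. As the one check, pass beads through several days early and measure the equilibrated channel diameters, since swelling would alter your calibration. I am quite confident this will give three open channels.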